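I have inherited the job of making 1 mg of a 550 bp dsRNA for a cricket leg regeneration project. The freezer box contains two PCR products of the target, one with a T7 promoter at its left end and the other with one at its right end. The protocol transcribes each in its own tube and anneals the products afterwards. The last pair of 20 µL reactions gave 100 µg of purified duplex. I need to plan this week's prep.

Before multiplying volumes, I should ask whether the template is wasting reagent. That happens when two T7 promoters point toward each other on one DNA molecule in vitro. The polymerases probably interfere, and switching to outward-facing promoters with separate target copies can raise yield severalfold.

Here each molecule has only one promoter, and the strands are made in different tubes. No polymerase can meet another coming the opposite way. I have no reason to expect that gain from recloning, so I will follow the existing protocol.

1. I will check that each PCR product is a single band of the right size, and amplify and purify more if stocks are low.
2. I will repeat one pair of 20 µL reactions to confirm the recorded yield with my own reagents.
3. If that gives 100 µg of full-length duplex, ten pairs would just meet the request. I will run the equivalent of twelve, or 240 µL per strand, at the same concentrations and incubation time.
4. I will remove the templates with DNase, clean up each transcript, and measure both so that I can mix equimolar amounts.
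5. I will heat the mixture in annealing buffer and let it cool slowly.
6. Only after annealing will I use RNase T1 to remove unpaired RNA, since it would destroy the separate strands. Then I will purify the duplex.
7. I will calculate dsRNA in micrograms as A260 × 46.5 × dilution factor × volume in mL.
8. I will run a native gel, look for shorter products and slower bands, and count only the full-length fraction toward the milligram.

If the total falls short, I will use the measured yield to size a top-up batch from the same two templates.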